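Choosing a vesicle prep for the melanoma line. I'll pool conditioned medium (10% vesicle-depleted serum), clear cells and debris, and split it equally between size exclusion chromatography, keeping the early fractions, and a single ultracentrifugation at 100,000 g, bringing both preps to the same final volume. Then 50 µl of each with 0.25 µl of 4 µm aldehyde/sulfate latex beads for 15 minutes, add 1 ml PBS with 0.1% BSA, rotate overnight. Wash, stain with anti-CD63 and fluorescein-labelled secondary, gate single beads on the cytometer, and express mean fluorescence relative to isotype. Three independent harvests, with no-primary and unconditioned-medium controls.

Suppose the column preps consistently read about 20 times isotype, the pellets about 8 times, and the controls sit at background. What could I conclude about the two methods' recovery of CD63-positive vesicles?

A vesicle's route to the bead differs between the two preparations. On the column, it elutes early and leaves most soluble serum protein behind. In the ultracentrifuge, it is packed into a pellet with protein aggregates and some lipoprotein, then resuspended with these and residual medium. Vesicle-depleted serum still contains abundant protein, and a single spin without a wash carries plenty over.

The vesicle then has 15 minutes in the concentrated mixture to find a bead. Aldehyde/sulfate latex binds protein indiscriminately, and small proteins diffuse faster and arrive first. Once BSA is added, the remaining sites fill, so the overnight rotation offers little second chance. An unattached vesicle is washed away unmeasured, however well it was recovered.

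This competition matters if the surface is limiting. Assuming a typical 4% bead stock, 0.25 µl holds roughly 300,000 beads with about 0.15 cm² of surface, enough for some tens of nanograms of protein. Fifty microlitres of a crude pellet probably contains micrograms. The beads are therefore likely to saturate, and their fluorescence will largely reflect the vesicles' share of the competing material. That could easily produce a 2.5-fold gap with equal recovery, or even with higher recovery in the pellet. Clumping during pelleting could add to it, since bead aggregates fall outside the singlet gate. The clean controls establish specific, cell-derived staining but test neither effect.

Both methods thus recover CD63-positive material, and the column preparation gives more CD63 signal per bead, most likely because it is purer. Their relative recovery cannot be inferred. Adding an unconditioned-medium pellet to the column preparation, at constant final volume, would test the competition directly: the signal should fall despite unchanged vesicle numbers. Recovery should be compared by a CD63 capture immunoassay within its linear dilution range, or a quantitative blot of equal fractions of each preparation, relative to the starting medium.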